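An electrophysiologist naturally assumes that a real proton current will be sizable and reverse near its predicted voltage. In small suppressor cells from mouse tumors, however, currents are tiny and leak distorts their reversal. The standard requirements would probably reject many valid recordings.

A bioinformatician may similarly delete all gene-function terms marked non-plant, along with their subcategories. Some of those subcategories describe real plant processes, including root cell specification. In both fields, a rule fitted to familiar examples misclassifies unusual ones.

**Worked case**

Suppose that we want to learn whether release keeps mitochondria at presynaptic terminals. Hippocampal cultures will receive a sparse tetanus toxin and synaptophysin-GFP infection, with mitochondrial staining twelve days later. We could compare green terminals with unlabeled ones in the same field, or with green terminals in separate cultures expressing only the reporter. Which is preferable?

The first option expects every treated case to look typical, so those that do not will be counted as untreated. Weakly expressing terminals resemble the tiny currents and misfiled plant terms: they fail the rule, yet contain enough enzyme to cleave the release protein VAMP2. Unlike those rejects, they remain in the analysis as controls, where they could conceal a real loss of mitochondria. Nor can a revised rule rescue them, since they may show no signal at all.

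Choose the second option. Many terminals lacking detectable GFP can also lack intact VAMP2, whereas reporter-only cultures contain no toxin. Infect sister cultures on the same day and score unambiguously green terminals in both, with coverslip as the unit. Because separate cultures may differ in firing, keep infection sparse and compare their overall activity.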